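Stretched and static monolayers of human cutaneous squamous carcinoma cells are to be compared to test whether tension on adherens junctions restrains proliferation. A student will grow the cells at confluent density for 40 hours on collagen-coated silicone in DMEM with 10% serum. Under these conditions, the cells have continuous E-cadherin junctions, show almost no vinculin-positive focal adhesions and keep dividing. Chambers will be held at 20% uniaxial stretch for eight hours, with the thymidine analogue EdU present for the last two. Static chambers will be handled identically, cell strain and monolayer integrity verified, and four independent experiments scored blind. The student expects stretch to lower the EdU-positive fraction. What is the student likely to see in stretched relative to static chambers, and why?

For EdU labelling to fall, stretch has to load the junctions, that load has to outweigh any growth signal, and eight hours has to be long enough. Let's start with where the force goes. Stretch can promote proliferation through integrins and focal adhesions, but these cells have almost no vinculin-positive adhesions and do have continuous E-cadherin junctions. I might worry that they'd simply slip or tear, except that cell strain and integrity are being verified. Yet if the cells deform with the silicone, the pull must be reaching them through their attachments to collagen. Those attachments bear load however faintly they stain, and a vinculin image at rest can't tell me how they signal under stretch. They could activate focal adhesion kinase, FAK, and encourage division just as the junctions discourage it.

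Thinking alone won't tell me which is stronger. What's been reported experimentally is that stretch can activate FAK in such carcinoma cells despite their barely visible adhesions, and that EdU labelling tends to stay level unless FAK is blocked. Cancellation is the suggested explanation, but the support is thin and laboratories disagree, so it needs testing here.

My bet, then, is little or no difference between stretched and static chambers, which wouldn't rule out a junctional brake. I'd have the student run both conditions with vehicle and with 10 µM PF-573228, a FAK inhibitor, added two hours beforehand and kept in throughout. A drop that appears only with the inhibitor would point to masking. I'd also repeat the inhibited pair after α-catenin knockdown, since the drop should disappear if the junctions are responsible.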